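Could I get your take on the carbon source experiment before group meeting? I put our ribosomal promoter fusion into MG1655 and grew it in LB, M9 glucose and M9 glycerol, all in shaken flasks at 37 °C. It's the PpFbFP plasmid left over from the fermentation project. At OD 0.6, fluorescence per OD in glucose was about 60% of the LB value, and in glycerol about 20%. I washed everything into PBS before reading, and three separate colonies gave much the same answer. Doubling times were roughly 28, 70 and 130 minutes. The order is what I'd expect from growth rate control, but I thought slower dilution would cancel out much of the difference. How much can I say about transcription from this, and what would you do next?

You can say reporter output rises with growth rate, but can't yet attribute that to transcription. My first concern is PpFbFP. When strongly expressed in M9, especially with glycerol, its fluorescence per OD can fall despite steady promoter activity, partly through degradation and possibly through FMN shortage. That could mimic or exaggerate growth rate control.

Dilution actually widens the gap: multiplying fluorescence per OD by growth rate gives synthesis rates of about 100:24:4, but that assumes balanced growth and a stable reporter. Plasmid copy number and translation can also vary with medium.

- First, put sfGFP behind the same promoter in the same vector, and follow both reporters through exponential growth in each medium. If only PpFbFP drifts down or the ratios between media disagree, use sfGFP.
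- Run promoterless and constitutive controls in each medium. Subtract background, and suspect a general expression or reporter effect if the constitutive signal falls similarly. Compare doubling times too, since PpFbFP can itself slow growth.
- Compare media at OD 0.2 after about ten exponential generations, since LB growth is already slowing by 0.6.
- Measure reporter mRNA by RT-qPCR with a spike-in (16S itself tracks growth), and plasmid copies by qPCR. If mRNA and output disagree, move to a chromosomal sfGFP fusion.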